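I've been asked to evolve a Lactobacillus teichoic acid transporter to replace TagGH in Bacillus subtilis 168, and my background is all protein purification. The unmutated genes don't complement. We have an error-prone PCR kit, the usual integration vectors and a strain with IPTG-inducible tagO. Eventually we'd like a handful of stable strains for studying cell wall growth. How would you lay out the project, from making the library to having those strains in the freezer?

I would use inducible tagO as the selection switch. TagGH is dispensable when teichoic acid synthesis is off, so a tagGH deletion should survive on IPTG only with a working transporter.

1. Check that both Lactobacillus subunits are expressed, using Bacillus ribosome binding sites, and that the inducible tagO is the only copy.
2. Delete tagGH without IPTG, with about 20 mM magnesium. Expect slow, round cells. Confirm that IPTG kills them and measure the escape frequency.
3. Mutagenise both genes at two to four changes per kb in several independent reactions, aiming for 100,000 clones in an amyE vector.
4. Integrate the library and select at several IPTG levels up to 1 mM, alongside the unmutated control.
5. Pool survivors, reclone the cassette into fresh cells and reselect. This removes escapers that have simply lost tagO or tagA function.
6. Sequence 20 to 50 clones and retest every distinct variant with tagO under its native promoter. This may supply more precursor than a weak transporter can clear, so most could fail. Use a strain with xylose-inducible tagGH elsewhere, replace native tagGH with each variant on xylose, then spot dilutions with and without xylose.
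7. Combine recurring mutations and repeat the selection in that strain if rescue is weak.
8. Take the best five that grow without xylose and delete the inducible tagGH last, to exclude leaky expression. Check growth, shape, wall phosphate and genome sequence against wild-type 168, then freeze two isolates each in 20% glycerol at −80 °C.

Test transformation early, because depleted cells may take up DNA poorly. If so, integrate the library with tagGH intact and IPTG present, then transform in the deletion as your selection. Allow three to four months.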